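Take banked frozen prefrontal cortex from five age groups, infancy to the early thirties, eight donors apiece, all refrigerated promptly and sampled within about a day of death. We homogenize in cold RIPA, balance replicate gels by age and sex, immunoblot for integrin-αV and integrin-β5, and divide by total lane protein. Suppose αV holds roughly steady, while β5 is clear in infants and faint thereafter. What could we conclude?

I picture myself as a β5 molecule, paired with αV in a glial or vascular membrane when circulation stops. Within minutes ATP falls and calcium rises, and over the following hours the tissue acidifies and slowly cools. My signaling state is lost, and calpain may clip my short cytoplasmic tail, but most of me is a folded, disulfide-rich extracellular structure. Refrigeration slows the damage, freezing nearly stops it, and cold RIPA should release me from the membrane. The blot only needs my epitope to survive on a chain of about the right size.

Could that wait make me disappear from the older brains? To turn a clear band faint, decay would have to remove most of me in four age groups while sparing me in infants. With all donors handled similarly, that seems unlikely. Infant heads do cool faster, and steady αV doesn't guarantee my own survival, but it argues against wholesale proteolysis. I would expect postmortem delay mainly to add scatter.

Next I consider the protein around me. As cortex matures, myelin and synaptic proteins accumulate, so I could become a smaller share of the lane without being removed. However, simple dilution would have to be severalfold, and it should dilute αV too. Nor is it odd that my partner persists without me, since αV also pairs with other subunits, including β8 and β1.

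Stepping back, I would take the result at face value. Relative to total extracted protein, prefrontal β5 is higher in infancy and low from the next age group into adulthood, while αV is maintained. Because β5 pairs only with αV, this suggests that more αVβ5 is available early in life. The blots don't identify which cells carry it, whether it is active, or whether it contributes to a process such as synaptic pruning.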